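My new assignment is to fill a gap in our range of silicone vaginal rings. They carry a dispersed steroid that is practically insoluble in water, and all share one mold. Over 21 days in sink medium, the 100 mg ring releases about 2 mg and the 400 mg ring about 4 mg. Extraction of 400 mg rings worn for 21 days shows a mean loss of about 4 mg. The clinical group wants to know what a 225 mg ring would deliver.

With a steroid this insoluble, I have to consider whether the vaginal fluid can keep up. There is less than a milliliter of it, and if it saturates, delivery levels off with loading even though sink curves stay apart. The sign would be worn rings losing far less than rings in sink medium.

Our strongest ring loses the same amount in both places. Release is evidently slow enough for the body to act as a sink, and a weaker ring will put even less demand on the fluid. I have no reason to fit separate slowing factors, so I will use the usual square-root calculation.

I start by checking the rule against what I have. Quadrupling the loading should double release, and going from 2 mg to 4 mg fits. I will also plot the full curves against the square root of time to see that they are reasonably straight after any burst.

Next I anchor the prediction to the worn ring, using M = reference mass × √(loading/reference loading). Here that is 4 × √(225/400) = 3 mg in 21 days. Working upward from the smaller loading gives the same answer, since 2 × √(225/100) is also 3.

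For earlier days I can use M(t) = 3 × √(t/21). The average is about 0.14 mg a day, although I should tell the clinicians that the rate starts higher and falls to about half that by removal.

Then I check the reserve. Barely more than 1% of the content leaves the ring, so depletion will not distort the estimate.

Last, I will request a sink test on the first 225 mg batch to verify that it behaves like its neighbors. My answer is about 3 mg. I would revisit the fluid question for loadings above 400 mg, but this request lies inside the range already covered.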